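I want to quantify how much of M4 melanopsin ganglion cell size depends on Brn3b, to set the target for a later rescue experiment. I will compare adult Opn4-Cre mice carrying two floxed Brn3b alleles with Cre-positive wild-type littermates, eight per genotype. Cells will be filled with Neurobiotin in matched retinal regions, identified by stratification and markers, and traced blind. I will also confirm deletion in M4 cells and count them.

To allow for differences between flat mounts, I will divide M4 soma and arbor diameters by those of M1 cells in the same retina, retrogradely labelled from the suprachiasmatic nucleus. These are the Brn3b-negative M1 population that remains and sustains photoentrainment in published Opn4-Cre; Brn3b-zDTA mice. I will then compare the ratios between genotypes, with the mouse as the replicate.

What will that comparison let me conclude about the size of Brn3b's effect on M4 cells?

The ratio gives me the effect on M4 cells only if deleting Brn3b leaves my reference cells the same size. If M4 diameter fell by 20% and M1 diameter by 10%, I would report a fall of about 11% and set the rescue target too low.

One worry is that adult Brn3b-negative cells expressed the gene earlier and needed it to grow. More basically, does surviving the toxin show that they lack Brn3b even as adults? It shows only that they never made a lethal dose. A weakly active locus might produce too little toxin to kill a cell while normally supplying enough transcription factor to influence its growth. Preserved photoentrainment does not settle this, since it shows that the survivors work without testing what they would do without Brn3b.

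My reference cells express Opn4-Cre, so they stand to lose whatever Brn3b they use, early or late. If it promotes growth in them as I suspect it does in M4 cells, both will shrink, and equal proportional losses would leave the ratio unchanged. Confirming deletion in M4 cells and counting them would not expose that.

The comparison therefore gives only a relative change, which risks understating or hiding the effect. I will set the rescue target from absolute M4 soma and arbor diameters averaged per mouse, processing littermates together to limit differences between mounts and reporting M1 sizes as a separate outcome.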